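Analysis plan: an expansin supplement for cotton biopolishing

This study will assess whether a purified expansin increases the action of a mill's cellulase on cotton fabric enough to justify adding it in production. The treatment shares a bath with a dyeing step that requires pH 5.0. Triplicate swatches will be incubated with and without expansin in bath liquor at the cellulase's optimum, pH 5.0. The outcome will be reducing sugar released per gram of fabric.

A measurement of expansin enhancement applies to the pH at which it was made. For example, EXLX1 stimulates cellulose grafting by Equisetum hetero-trans-β-glucanase in vitro most at 4.5 and moderately at 6–6.8, but insignificantly at that enzyme's optimum of 5.5. Studies asking whether an expansin can help at all should therefore include about one unit on either side of the optimum. In this mill, dyeing fixes the bath at 5.0, so enhancement elsewhere could not affect the decision. The analysis will use pH 5.0 alone.

The pH will be verified in mock baths containing fabric. Cellulase dose and sampling time will lie within the linear range of sugar release. Control swatches will receive an equal volume of the expansin's buffer, and each treatment will have its own inactivated-cellulase blank subtracted.

We will report the difference between treatment means, with its confidence interval, together with their ratio. If the gain at pH 5.0 clearly exceeds the mill's break-even value, the supplement will advance to a production trial. Otherwise, the mill will keep its present recipe.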